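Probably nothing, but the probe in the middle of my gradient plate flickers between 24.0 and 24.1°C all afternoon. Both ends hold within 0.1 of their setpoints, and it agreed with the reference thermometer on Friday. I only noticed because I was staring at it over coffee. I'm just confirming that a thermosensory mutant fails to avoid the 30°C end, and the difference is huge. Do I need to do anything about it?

No, you don't need to do anything. A display that flickers between 24.0 and 24.1°C is almost certainly sitting near the rounding boundary, where a few hundredths of a degree will flip the last digit. Both ends are holding, the probe agreed with the reference on Friday, and a tenth of a degree couldn't produce a huge difference in avoidance of 30°C.

Record the midpoint as about 24.1°C and carry on with the mutant and its controls as planned. It would only deserve another check against the reference if it began drifting steadily or jumping by half a degree or so.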